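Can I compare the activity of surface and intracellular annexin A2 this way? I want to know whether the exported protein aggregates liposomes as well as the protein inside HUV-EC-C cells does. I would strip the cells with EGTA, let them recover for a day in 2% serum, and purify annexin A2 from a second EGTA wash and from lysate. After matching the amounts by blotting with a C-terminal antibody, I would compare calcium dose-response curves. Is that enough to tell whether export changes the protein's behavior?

You could end up crediting export with a difference caused by proteolysis afterward. Your surface preparation will mix 36 kDa protein with fragments near 33 kDa, and the antibody will count both. Since the N-terminal region influences membrane aggregation, equal signals need not mean comparable material.

Prevent the cutting during culture, because inhibitors added at harvest cannot undo it. Two protease activities produce those similar fragments, and chymostatin or a plasmin inhibitor used alone leaves some behind. Give the stripped cells 24 hours in 2% serum with 30 µM chymostatin plus 0.66 µM α2-antiplasmin. The surface pool then stays almost entirely at 36 kDa.

Elute with 10 mM EGTA in calcium- and magnesium-free Hank's solution for 20 minutes at 4°C, and check the size against lysate made straight afterward. Do not top up your yield from the medium, where this treatment increases both release and one fragment. A very short N-terminal truncation could pass the blot, so examine that end by mass spectrometry if the curves differ.

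Make your surface preparation with both inhibitors, and run the liposome comparison on that.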